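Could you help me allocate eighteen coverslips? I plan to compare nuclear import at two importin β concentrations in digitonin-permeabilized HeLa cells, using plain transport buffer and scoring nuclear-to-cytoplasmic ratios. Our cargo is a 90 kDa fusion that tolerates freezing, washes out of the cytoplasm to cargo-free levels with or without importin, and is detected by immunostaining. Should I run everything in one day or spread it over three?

Before dividing them up, I considered that your protein will be bathing a large area of insoluble material. Such material can hold a protein through many feeble contacts, and replication never averages away the resulting bias. In permeabilized cells, cargo held on cytoplasmic remnants enlarges the denominator and makes import look weak.

That requires cargo to remain on the remnants after washing, however, and yours leaves nothing there, whether or not its receptor is present. Your plain buffer is fine, and no coverslips need go to testing blockers.

Use three days, with six coverslips each: two per importin concentration, one without receptor and one without energy. Measure at least 30 cells per condition at fixed imaging settings, and treat each day's mean as one replicate.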